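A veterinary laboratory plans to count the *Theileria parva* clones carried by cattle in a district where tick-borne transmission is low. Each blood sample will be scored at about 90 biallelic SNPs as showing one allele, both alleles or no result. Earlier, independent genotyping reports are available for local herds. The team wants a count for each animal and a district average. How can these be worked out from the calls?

The usual approach is to give an estimator such as THE REAL McCOIL a generous ceiling and let the data decide, but the ceiling can change the answer. In simulated low-transmission *Plasmodium falciparum*, its categorical method with maxCOI 20 and the default start of 15 assigns values in the teens to some single-clone samples with no heterozygous calls. The effect is known from those malaria simulations, so in cattle it is something to check for.

The check follows from how calls arise. Each haploid clone carries one allele at a SNP. If the allele frequencies are p and q, then m unrelated clones all agree with probability p^m + q^m. For one clone this equals 1. For thirteen clones at p = 0.3, it is about 0.01. Agreement at dozens of informative sites therefore points to about one clone, and is a very poor fit to thirteen.

The ceiling works in two directions. With a cap of C, a single-clone sample can be overestimated by at most C − 1, while an infection with more than C clones must be underestimated. The cap should therefore sit near the real maximum.

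1. Set a maxCOI realistic for these herds, trying the highest count in the earlier reports first.
2. Choose a starting value no greater than that cap.
3. Count each animal's heterozygous calls and compare them with its estimate in the run to be reported.
4. Where the count is zero, expect about 1, and treat estimates well above it as likely artifacts.

Is this sure to work? No. You can rely on the expectation behind the check, and on a cap at the true maximum improving accuracy in the falciparum simulations. A cap taken from herd reports is only worth a try, and lowering it may shrink an error without removing it. The check reveals those clipped errors too, so run it on every animal and publish the flags alongside the cap and starting value.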